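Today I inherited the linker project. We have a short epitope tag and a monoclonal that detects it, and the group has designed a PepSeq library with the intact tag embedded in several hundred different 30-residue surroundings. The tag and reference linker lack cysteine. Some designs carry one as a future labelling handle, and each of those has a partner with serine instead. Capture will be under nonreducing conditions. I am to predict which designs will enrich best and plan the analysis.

My first thought is that an unchanged tag should give an unchanged score, with a bonus for handles that can dimerise. Neither assumption is safe. These are still flanking changes in PepSeq, where one added cysteine usually costs signal even at a distance. I will therefore rank the handle designs lower as a group. Disulfides might be responsible, but that explanation is untested.

I cannot order the other linkers by composition. I expect large differences in both directions, and even moving the tag by one residue with new padding could change Z severalfold.

Once I have triplicate scores, I will divide each handle design's mean Z by its serine partner's and take the median. I will also plot those ratios against distance from the tag. Ratios that stay mostly below one at remote sites would support a general penalty. That check matters because the expectation rests on very few antibodies.

The scatter among cysteine-free designs will tell me how much the surroundings alone contribute. Before claiming that any winning linker improves affinity, I will ask for surface plasmon resonance measurements.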